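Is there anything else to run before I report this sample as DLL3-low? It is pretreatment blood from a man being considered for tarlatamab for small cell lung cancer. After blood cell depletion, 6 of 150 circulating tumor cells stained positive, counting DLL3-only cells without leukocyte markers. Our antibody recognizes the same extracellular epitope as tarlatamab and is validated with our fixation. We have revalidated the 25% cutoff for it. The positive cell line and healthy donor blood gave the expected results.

Report it as DLL3-low, with no additional staining or sequencing.

Extra work is warranted when plentiful tumor cells are negative with an antibody against DLL3's cytoplasmic tail. Limited evidence suggests that splicing can alter that tail while the drug's site survives, and control lines would not expose the change. Such a result is reported as "cytoplasmic epitope not detected" until the extracellular domain and transcript have been examined. Your antibody shares tarlatamab's epitope, however, so a changed tail cannot create that mismatch. You have already measured the part that matters to the drug.

Finish with the ordinary sign-off.

1. Record that the positive control passed and that donor blood defined the background. These show that the reagent worked and that your threshold was appropriate for the run.
2. Document which cells you counted. You enriched by depletion and included DLL3-only cells lacking leukocyte markers, so you have avoided losing positives merely because they lack epithelial staining.
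3. Divide the positive tumor cells by the total. Here, 6 / 150 × 100 gives 4%.
4. Compare that with your revalidated cutoff. It is far enough below 25% that counting uncertainty is very unlikely to change the category.
5. State the finding and its scope. You could write: "DLL3-low. The extracellular epitope recognized by tarlatamab was detected on 6 of 150 circulating tumor cells (4%; laboratory cutoff 25%). Expression below the detection limit and at unsampled tumor sites cannot be excluded."

Tell the oncologist that this is an unfavorable sign for benefit on average, although it cannot settle one person's outcome. The predictive value of these scores is still provisional, so the treatment decision should also reflect his condition and his other options. None of that requires you to delay the report.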